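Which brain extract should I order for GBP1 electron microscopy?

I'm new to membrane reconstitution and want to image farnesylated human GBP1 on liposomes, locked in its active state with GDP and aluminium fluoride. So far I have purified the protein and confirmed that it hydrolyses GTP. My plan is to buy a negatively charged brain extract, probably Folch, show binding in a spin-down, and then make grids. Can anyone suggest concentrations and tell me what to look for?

**Best answer**

Order brain polar lipid extract. That choice matters more than fine-tuning the concentrations.

Once activated, GBP1 has two places to put its farnesyl tail: your membrane, or the middle of a GBP1 polymer. With Folch fraction I it mostly takes the second option, so you get discs and stacks lying beside nearly naked vesicles. Spiking in 10% PS or 10% PI(4,5)P2 won't save it, because being anionic isn't enough. If you already own Folch, try it with 25% cholesterol next to a polar extract control. Be aware that the evidence is slim and not every lab sees the same thing, so test whichever bottle arrives.

Don't use the spin-down for that test, since the polymers come down even with no lipid present. Use FRET:

1. Label the protein near its C-terminus with Alexa Fluor 488, and extrude 100 nm liposomes containing 0.5% rhodamine-PE.
2. Mix 10 µM protein with 0.5 mg/ml lipid in a buffer that includes magnesium. Take a spectrum, exciting at 495 nm.
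3. Add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF. Give it 10–15 minutes on the bench and take another. Don't swap in GTP, as the assemblies are short-lived.
4. Subtract the signal from directly excited rhodamine, then work out I590/(I590 + I520) for both spectra. A clear jump means binding.
5. Run a protein series until the ratio stops climbing. That takes around 10 µM on polar extract, but redo it whenever you change lipids.

For negative stain, dilute tenfold and make a no-liposome grid too. You want a fringe of about 28 nm tracing each vesicle. Look between vesicles for hub-and-ring discs of about 59 nm and stubby tubes striped every 8 nm or so, which are free polymers. Those are cryo-EM sizes, so allow some leeway. Call it a coat when both the grid and the FRET say so.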